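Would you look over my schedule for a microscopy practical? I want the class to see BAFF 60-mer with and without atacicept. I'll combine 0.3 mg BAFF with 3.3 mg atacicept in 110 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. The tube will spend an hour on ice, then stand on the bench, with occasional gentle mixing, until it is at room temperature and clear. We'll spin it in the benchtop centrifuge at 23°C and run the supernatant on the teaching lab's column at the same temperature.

Your schedule will work with the supernatant as the column load. The way to lose this complex is to spin the concentrated mixture while it is cold. It precipitates on ice, and the liquid above the pellet then contains mainly unbound atacicept. That precipitation reverses at room temperature. Because your whole tube warms and clears before it reaches the centrifuge, the complex will already be back in solution when you spin.

Equilibrate the column in your HEPES buffer while the sample incubates. If it is a Superdex 200 Increase 10/30, 0.6 ml/min is a suitable flow rate. Spin at 23°C as planned, inject the supernatant and collect the early peak that comes before the excess atacicept, leaving the fractions on the bench.

Have the students dilute that material to 20 µg/ml, place 2.5 µl on each grid and stain with 2% (w/v) uranyl formate. They can prepare BAFF alone in the same way and compare bare particles, about 220 Å across, with coated ones of about 340 Å.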